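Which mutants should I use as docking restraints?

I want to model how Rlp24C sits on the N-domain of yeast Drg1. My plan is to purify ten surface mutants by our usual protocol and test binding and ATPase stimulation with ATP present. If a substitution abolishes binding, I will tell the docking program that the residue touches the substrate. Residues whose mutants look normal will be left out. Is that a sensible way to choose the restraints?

Best answer: Your restraint list would inherit whatever your purification does to the mutants. In Drg1, adding ADP during purification changes which variants appear defective. One that fails to bind when prepared without nucleotide can bind Rlp24C and be stimulated by it when prepared with ADP, although both assays contain ATP. You could end up forcing the model onto a residue that binding does not require.

Prepare all ten mutants and wild type in two ways, with no nucleotide and with 1 mM ADP in every buffer. Measure binding and release with 1 mM ATP in the preincubation and running buffer. Add basal and stimulated ATPase rates from at least two biological replicates in triplicate. Normalize to the matching wild type, whose own binding signal is lower after ADP purification.

Publish both sets of values with their conditions. For the docking, take your candidate contacts from mutants that lose binding in both preparations, and leave residues with a preparation-dependent defect unrestrained.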